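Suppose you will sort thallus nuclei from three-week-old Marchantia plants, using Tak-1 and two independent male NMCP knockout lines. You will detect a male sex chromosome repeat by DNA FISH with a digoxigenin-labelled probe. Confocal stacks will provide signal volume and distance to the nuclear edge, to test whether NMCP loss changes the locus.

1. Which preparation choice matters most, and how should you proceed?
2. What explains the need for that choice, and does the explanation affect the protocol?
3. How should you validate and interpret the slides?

**Answer 1.** Fix all three lines in 0.1% formaldehyde before isolating nuclei. Bring 125 µL of 16% stock to a final 20 mL, and give every sample the same time and temperature. Then sort, hybridize and image them in parallel. At routine strength, the repeat is visible in Tak-1 but gives no signal in nuclei lacking NMCP. A protocol tuned on Tak-1 would therefore lose the phenotype and could suggest a deletion. Dropping to 0.1% brings the signal back. The upper workable limit is unsettled, so stay at that concentration.

**Answer 2.** The dependence on fixation is known, but its cause remains open. Crosslinks might obstruct denaturation or probe entry specifically in mutant chromatin. It is also possible that fixation dims both genotypes equally, and that the more diffuse mutant signal sinks below background first. Recovery at 0.1% fits either account and cannot distinguish them. The protocol is the same whichever is right.

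**Answer 3.** First confirm that Tak-1 retains its compact, preferentially peripheral signal and that DAPI outlines are unbroken in every line. This screens for gross damage, although it cannot prove that lightly fixed mutant chromatin keeps its native structure. Next, report the fraction of intact nuclei with signal for each line. Compare volumes and distances only among identically fixed samples, expecting the mutant locus to look decondensed and internal.

A knockout that remains blank needs a separate test before anyone infers a deletion. Signal on chromosome spreads confirms that the repeat is present, though it gives no interphase position. For any such line, fix thalli in 3:1 ethanol and acetic acid at 4°C for 30 minutes and probe spreads alongside Tak-1.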